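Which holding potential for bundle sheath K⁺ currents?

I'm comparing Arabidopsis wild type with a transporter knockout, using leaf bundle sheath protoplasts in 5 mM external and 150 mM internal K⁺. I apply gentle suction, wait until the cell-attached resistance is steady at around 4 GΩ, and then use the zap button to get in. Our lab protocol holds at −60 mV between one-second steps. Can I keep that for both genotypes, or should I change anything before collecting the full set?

You can keep it. The deciding detail is the order of events: you have a steady 4 GΩ seal first, and you break in afterward.

The time to reconsider is when Arabidopsis leaf protoplasts become whole-cell on their own without ever having made a gigaseal. Left at a negative potential, such cells often draw more and more inward current until they are gone. One laboratory's remedy is to sit at a 0 mV command during settling and between sweeps, despite the open K⁺ channels. Your cells don't enter that way, so there is no reason to adopt it.

Hold at −60 mV, allow a consistent time for exchange with the pipette solution, and run your steps with enough rest for the current to return to baseline. Log capacitance, series resistance, and holding current as you normally would. Correct for the liquid junction potential and normalize to cell size. Use identical timing and acceptance criteria for the wild type and the knockout so that the comparison is fair.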